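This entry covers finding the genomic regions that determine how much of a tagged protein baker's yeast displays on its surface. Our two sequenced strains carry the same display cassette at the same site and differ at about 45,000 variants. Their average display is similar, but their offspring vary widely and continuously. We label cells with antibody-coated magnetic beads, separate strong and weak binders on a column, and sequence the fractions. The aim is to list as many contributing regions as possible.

Take the population through three meioses before it touches a column. After only one, neighboring alleles that raise and lower display usually stay together. The magnet responds to their sum, so both can go undetected.

1. Cross the strains and sporulate the hybrid.
2. Isolate spores, mate them randomly in bulk, and sporulate again. Do this twice. An effect a beside an effect b appears as a + b(1 − 2R), where R is the recombinant fraction. For close loci, three meioses roughly double R, which doubles the visible effect of an equal and opposite pair and narrows peaks.
3. Keep these generations large and unselected, because early enrichment could discard alleles along with their neighbors.
4. Collect over a million haploids of one mating type, so that they cannot mate during selection.
5. Adjust the washes to recover roughly the strongest and weakest 5% of binders, keeping about 100,000 of each to limit drift. Compare their cell sizes, since a column cannot correct for size.
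6. Regrow for about 20 hours and separate each pool again in its own direction, twice. If time is short, sacrifice these passes before a meiosis, because they mostly strengthen signals already exposed.
7. Sequence both pools, plus controls from before and after a nonselective passage, which reveal handling noise.
8. Calculate G = 2Σ O ln(O/E) from observed and expected counts in each variant's allele-by-pool table. Sign it by the frequency difference to keep opposing neighbors distinct, smooth with a 40 kb tricube kernel, and call maxima and minima.
9. Choose a threshold using control peaks divided by experimental peaks, which estimates the false discovery rate.
10. Compare an independent replicate against permuted peak positions, because crowded maps overlap by chance.

Results with extra meioses are mixed across labs, and evidence for cancellation is indirect. Save some first-generation haploids and map them identically to check the gain.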